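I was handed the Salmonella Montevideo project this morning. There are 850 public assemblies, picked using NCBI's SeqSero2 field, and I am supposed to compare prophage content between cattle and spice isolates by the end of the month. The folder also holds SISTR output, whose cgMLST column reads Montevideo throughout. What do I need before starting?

Nobody here has actually run SeqSero2, and my calls might differ from NCBI's. Even a few percent, concentrated in one related serovar, could masquerade as a source effect. I can't assume a rate, so I'll rerun all 850 and sort disagreements by antigen.

That uniform cgMLST column settles little, because a relative with different flagellin can inherit its nearest reference's name. If phase 1 is disputed, I'll make a fliC tree with confirmed references, then cluster allele profiles and gene content. I'll drop a group when those and my rerun all contradict its label.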